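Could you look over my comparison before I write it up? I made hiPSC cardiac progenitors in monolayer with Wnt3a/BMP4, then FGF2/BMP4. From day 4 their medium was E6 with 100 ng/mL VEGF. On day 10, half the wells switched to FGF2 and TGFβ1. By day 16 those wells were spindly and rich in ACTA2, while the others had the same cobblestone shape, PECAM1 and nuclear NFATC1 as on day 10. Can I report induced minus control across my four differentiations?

Your medium from day 4 contained neither BMP4 nor TGFβ1. When those accompany VEGF during specification, apparently good day-10 cells can later become mesenchymal on their own and make induction look weak. Yours had only full-dose VEGF, and the controls stayed endothelial, so go ahead. Subtract the control ACTA2-positive percentage from the induced percentage within each differentiation, and report the mean of the four differences with its confidence interval. Stability is not uniform across labs, so show your endpoint control images and repeat that check with any new line.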